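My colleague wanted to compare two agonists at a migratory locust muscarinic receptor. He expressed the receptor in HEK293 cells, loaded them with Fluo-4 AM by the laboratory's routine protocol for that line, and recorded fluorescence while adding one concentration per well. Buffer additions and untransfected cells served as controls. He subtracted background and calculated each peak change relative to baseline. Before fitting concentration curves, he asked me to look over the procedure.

The procedure is sound. Locust calcium imaging runs into trouble when cultured locust neurons are bulk-loaded, because they rapidly sequester and extrude several common AM dyes. For those cells, I would suggest Cal-520 AM and an ionophore check before reading any responses. Here, only the receptor comes from the locust. Dye handling belongs to the host cell, and Fluo-4 AM is well established in HEK293 cells. He should keep his dye, check his existing controls, and fit peak ΔF/F against log concentration to compare the agonists as planned.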